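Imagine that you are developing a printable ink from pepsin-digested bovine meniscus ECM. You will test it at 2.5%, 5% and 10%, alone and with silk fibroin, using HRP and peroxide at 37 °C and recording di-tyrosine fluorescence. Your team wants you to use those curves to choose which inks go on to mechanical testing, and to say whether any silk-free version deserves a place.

Think about how you might reject a good candidate. You subtract the starting fluorescence, see a negative number, and declare that ECM alone doesn't crosslink. But this ECM's signal drops for about ten minutes after the enzyme and peroxide go in, and the small rise that follows can stay below where you began. Would leaving peroxide out give you a better blank? No, because that blank lacks the loss. Would more peroxide help? It deepens the drop.

So give ECM alone both reagents, at all three concentrations. Call the end of each drop zero, measure the rise from there, and write the drop in its own column. You forfeit any crosslinking in those first minutes, and we don't yet know whether this is more accurate than conventional subtraction.

Next, zero silk alone and the blends at their first readings. Compare each blend with silk plus its ECM curve, and don't penalize a shortfall smaller than the drop. Build your shortlist from these comparisons, and keep any silk-free ink whose rise after the dip exceeds replicate scatter.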